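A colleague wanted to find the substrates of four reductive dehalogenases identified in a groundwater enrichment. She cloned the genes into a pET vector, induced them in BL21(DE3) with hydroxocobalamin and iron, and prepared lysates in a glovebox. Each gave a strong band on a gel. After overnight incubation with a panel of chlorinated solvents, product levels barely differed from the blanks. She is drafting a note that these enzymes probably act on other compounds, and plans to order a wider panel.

The wider panel should wait. These enzymes need cobalamin and two [4Fe-4S] clusters, and a gel band reveals nothing about either. T7 expression in BL21(DE3) can yield so little activity that a true substrate looks negative.

She should first establish production with a dehalogenase whose substrate is known. A strain engineered for iron-sulfur assembly is the first choice if she has one. Among stock strains, she should start with a trc construct in DH5α, which can be severalfold more active than the same construct in BL21(DE3). Native B12 uptake can already support useful activity. Adding btuCEDFB on high-copy pRSFDuet can roughly double it, even though DH5α has no polymerase for that plasmid's T7 promoters.

The evidence for this host preference is narrow, so she should put identical plasmids in both strains and include an empty pRSFDuet control. She can then assay anoxic lysates with titanium(III) citrate and methyl viologen and rank them by product per amount of cells. The four candidates should be retested in whichever system performs best.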